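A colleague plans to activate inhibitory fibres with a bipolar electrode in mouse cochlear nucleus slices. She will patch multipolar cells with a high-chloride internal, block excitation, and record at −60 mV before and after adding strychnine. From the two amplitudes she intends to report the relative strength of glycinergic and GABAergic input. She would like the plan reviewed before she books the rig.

Two chloride currents in one dialysed cell need not share a reversal potential. In light-evoked responses from this nucleus, GABA-A currents can reverse 10–15 mV negative to glycine currents. Her amplitudes could therefore reflect unequal driving forces as well as synaptic strength, and a stimulating electrode offers no assurance against that.

Labs differ in whether they find the gap, so she should first measure both reversals in about five cells. She should step from −107 to +13 mV in shuffled 10 mV increments, repeat in 2 µM strychnine, and confirm that 10 µM gabazine removes the remainder. The strychnine curve represents GABA-A, and control minus strychnine estimates glycine. After correction for junction potential and uncompensated series resistance, the zero crossings give the reversals. Equally long recordings without these blockers show the drift.

If the crossings clearly coincide, she can use one voltage well away from them. Slopes have not been tested for accuracy against single-voltage ratios here, but without that agreement she should compare each cell's two slopes at −60 mV.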